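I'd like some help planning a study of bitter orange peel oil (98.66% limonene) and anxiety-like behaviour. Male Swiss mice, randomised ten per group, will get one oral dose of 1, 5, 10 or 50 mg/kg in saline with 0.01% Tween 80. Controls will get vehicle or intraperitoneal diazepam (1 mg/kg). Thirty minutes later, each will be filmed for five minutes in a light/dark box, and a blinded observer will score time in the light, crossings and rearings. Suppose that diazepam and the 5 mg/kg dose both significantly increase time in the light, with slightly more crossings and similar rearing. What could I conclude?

Let's imagine we call the oil anxiolytic and later turn out to be wrong, even though vehicle and diazepam behaved perfectly. Those controls show that the box can detect an anxiolytic, but they don't tell us why an oil-treated mouse stayed in the light. So what else could have kept it there?

One candidate is motor impairment. A sedated or uncoordinated mouse might linger on the bright side because it is slow to leave. To add much light time, though, that impairment should also reduce crossings and especially rearing, which requires balance. We have slightly more crossings and unchanged rearing, and 5 mg/kg is a small dose of limonene. A rotarod might detect a subtle deficit, but one that subtle is unlikely to explain our result.

We could also have the opposite problem, with a stimulated mouse simply running around more. We would then expect a substantial rise in activity. A few extra crossings with similar rearing is weak support for that, and diazepam produces the same pattern.

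Going further back, we reach the dosing tube. Limonene is volatile and barely soluble in water, and 0.01% Tween is little emulsifier, so we should prepare it fresh, keep it capped and mix before each gavage. Separation could blur the dose-response relationship, but it would not readily create an effect against vehicle.

We could therefore conclude that a single nominal 5 mg/kg oral dose has an anxiolytic-like effect in male Swiss mice in this test, with no sign of motor impairment accounting for it. If the other doses do nothing, the result is compatible with a narrow effective range, although we shouldn't claim a bell-shaped curve from one positive dose. We would not have shown that the oil shares diazepam's mechanism, or that limonene itself is responsible, though it is the obvious candidate.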